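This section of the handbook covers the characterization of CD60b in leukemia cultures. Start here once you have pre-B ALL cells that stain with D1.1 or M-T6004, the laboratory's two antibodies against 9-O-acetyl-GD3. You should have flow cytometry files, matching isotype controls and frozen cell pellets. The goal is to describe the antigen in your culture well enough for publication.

1. Lyse a pellet in 1% Triton X-100 at pH 7.4 and blot with your staining antibody and anti-nucleolin. This matters most, because both clones also bind proteins, so staining alone cannot establish ganglioside content. Expect numerous bands, including sialylated nucleolin near 100 kDa and another near 75 kDa, although cultures may differ.

2. Capture on Cancer antennarius lectin in 50 mM calcium chloride and elute with 200 mM citrate to enrich O-acetylated material. Blot input, flow-through and eluate, since many reactive proteins stay unbound.

3. Digest the eluate with sialidase to test sialylation. The 100 kDa band should vanish as nucleolin shifts to about 75 kDa. A remaining doublet could mean resistant sugars or sialic-acid-independent binding.

4. Immunoprecipitate nucleolin and blot with your clone, because matching size does not prove identity.

5. Expose strips to active 9-O-acetylesterase, inactive enzyme or buffer. O-acetylation survives blotting, so enzyme-specific loss of binding by an esterase-inactive hemagglutinin-esterase Fc probe reveals it. Test the antibody separately, since its requirement is unproven.

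6. Analyze lipids by mass spectrometry to confirm the ganglioside. Avoid alkali, which strips O-acetyl groups.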